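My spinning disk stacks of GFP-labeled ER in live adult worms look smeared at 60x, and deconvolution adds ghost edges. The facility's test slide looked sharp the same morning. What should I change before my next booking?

I'd change how you immobilize the worms first. Movement during a stack smears the ER, and deconvolution turns mismatched planes into ghost edges. The sharp test slide makes an instrument fault unlikely.

Start your booking by streaming one plane for ten seconds at 20 to 50 ms per frame, then match what you see:

- If the whole pattern shifts, the worm is moving. Use 5 to 10 mM levamisole on a fresh 5% agarose pad and wait ten minutes. For a drug-free mount, use 10% agarose with 0.1 µm polystyrene beads.
- If the body is still but tubules rearrange, the ER is outrunning your acquisition. Keep exposures near 50 ms and take only 10 to 15 planes at 0.3 µm spacing, with a piezo if available.
- If everything is still but blur grows with depth, suspect spherical aberration, which a thin test slide won't reveal. Image tissue nearest the coverslip, use #1.5 glass, and ask for a silicone or water objective with its correction collar adjusted.

Inspect the raw stacks before deconvolving. Registration can rescue small sideways shifts, but retake any stack in which the worm bends. If ghosts appear despite sharp raw data, check that the point spread function matches your objective and try about ten iterations. If stacks remain troublesome, fast single planes are often enough to score ER morphology.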